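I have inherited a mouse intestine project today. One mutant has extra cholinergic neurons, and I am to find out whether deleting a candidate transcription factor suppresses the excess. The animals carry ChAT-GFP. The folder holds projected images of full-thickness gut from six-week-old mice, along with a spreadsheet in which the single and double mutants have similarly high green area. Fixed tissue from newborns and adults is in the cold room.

I should assign every green cell a layer and a type, and date the signal's appearance, before judging suppression. ChAT-GFP also marks epithelial tuft cells and some lymphocytes. A projection piles these on top of the nerve plexuses, so a double mutant could lose its extra neurons and still look bright.

I will begin by mapping those other sources in wild types. Next I will stain all genotypes for HuC/D, EpCAM and CD45, and use individual optical slices to count green neurons, epithelial cells and immune cells separately. Even a cell inside a ganglion needs its neuronal marker. DCLK1 would be a poor tiebreaker, because both tuft cells and neurons can express it.

The newborn tissue gives me timing. Cholinergic neurons are present at birth, whereas tuft cells become common around weaning. An excess that emerges only in older double mutants would make me suspect a different population.

I have no evidence yet of such a swap. If verified neurons remain in excess, I can report that the deletion fails to suppress it.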